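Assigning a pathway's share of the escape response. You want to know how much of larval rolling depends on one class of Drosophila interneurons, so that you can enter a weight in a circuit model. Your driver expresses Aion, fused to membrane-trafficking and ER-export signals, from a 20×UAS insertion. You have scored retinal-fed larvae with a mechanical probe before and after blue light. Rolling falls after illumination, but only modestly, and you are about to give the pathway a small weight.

Hold off on the weight until you know that these larvae were normal before illumination. Trafficking signals deliver the opsin to the surface more efficiently, so less expression is needed, and 20×UAS can impair nociception before any activating light. Your modest drop may be what remained of an already weakened response.

1. Compare dark-reared, retinal-fed larvae with both parental stocks and with siblings raised without retinal. A response to blue light cannot replace this test, because impaired lines can still respond.

2. If the baseline is abnormal, exclude light leaks and lower expression. Use a 5×UAS vector such as pUAST-attB at attP2, omitting boosters such as Syn21 as a precaution. If you compare strengths, use the same landing site. Do not count on Kv2.1 soma targeting, whose benefit in mammalian neurons may not carry over to larvae.

3. Repeat the baseline test on the new line. Raise expression only if the baseline is normal and inhibition is inadequate, as may happen with a weak driver.

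4. Activate with 460 nm at 0.08 mW/cm² for 30 seconds. Dim light suffices because slowly closing channels accumulate in the open state.

5. Check duration using separate larvae for each delay. The open fraction falls roughly as exp(−t/τ), with τ near 15 minutes, but you must measure how long behaviour stays suppressed with your variant.

6. In another group, follow activation immediately with 595 nm at 7 mW/cm² and check that rolling largely returns.

Estimate the weight from a line that starts like controls, stays clearly suppressed throughout your test interval and recovers on reset. Expect some rolling to persist.

The cause of the baseline defect is unknown, and the evidence covers one opsin in one circuit, with vectors that differ in more than UAS number. Step 1 tells you whether it affects your cells.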